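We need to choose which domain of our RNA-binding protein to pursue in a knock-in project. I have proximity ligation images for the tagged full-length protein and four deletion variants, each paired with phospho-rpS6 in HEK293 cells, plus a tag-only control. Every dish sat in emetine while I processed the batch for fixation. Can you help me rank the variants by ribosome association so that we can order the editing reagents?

Every dish received emetine, which leaves you without an unperturbed reference. Although its block is irreversible, emetine can lower a regulator's ribosomal signal and induce the initiation-arrest marker phospho-eIF2α. If the full-length protein has already let go, deleting an essential domain could appear harmless.

Hold the order and repeat each construct with vehicle and with cycloheximide at 100 µg/ml for 15 minutes at 37 °C, fixing on time. Using dots per cell, find (treated − tag-only)/(vehicle − tag-only). Require a value around one, with no rise in phosphorylated relative to total eIF2α on parallel blots. Otherwise, ease the treatment or use the vehicle samples.

Rank background-subtracted counts under the accepted condition, after checking variant expression and phosphorylated and total rpS6. Test translation dependence in separate dishes given puromycin or an hour of 200 µg/ml cycloheximide. Before committing, confirm puromycin-sensitive polysome association on sucrose gradients.

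The evidence for this concern is limited to one protein. Adding an emetine arm will show whether your existing images are usable.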